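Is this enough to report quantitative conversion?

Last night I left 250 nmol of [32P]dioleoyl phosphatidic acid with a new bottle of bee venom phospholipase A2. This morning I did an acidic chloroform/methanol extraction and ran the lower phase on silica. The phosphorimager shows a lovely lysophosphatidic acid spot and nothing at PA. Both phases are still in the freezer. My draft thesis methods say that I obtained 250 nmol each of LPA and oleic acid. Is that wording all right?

Not yet, and keep that upper phase. Bee venom PLA2 preparations can dephosphorylate some LPA, leaving unlabelled monoolein in the chloroform and radioactive phosphate in the water. Your image would reveal neither. A contaminating phosphatase is the likely cause, but the evidence is qualitative, so you need to check your own bottle.

Count both phases and a sample of the input, and run a matching incubation without enzyme. Re-extract the aqueous phases with butanol so that stray LPA is not counted as phosphate. Then calculate f = (digest phosphate counts − control phosphate counts) / input counts. Assuming all PA went through LPA, you had 250 × (1 − f) nmol before extraction losses.

Also run the extract in hexane/diethyl ether/acetic acid (60:40:1) beside monoolein, diolein and oleic acid, and stain with primuline. If monoolein appears, shorten future digests and purify this batch by preparative TLC.

Report the yield as recovered LPA counts divided by the PA's decay-corrected specific activity. Meanwhile, write "crude LPA containing oleic acid and possibly monoolein".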